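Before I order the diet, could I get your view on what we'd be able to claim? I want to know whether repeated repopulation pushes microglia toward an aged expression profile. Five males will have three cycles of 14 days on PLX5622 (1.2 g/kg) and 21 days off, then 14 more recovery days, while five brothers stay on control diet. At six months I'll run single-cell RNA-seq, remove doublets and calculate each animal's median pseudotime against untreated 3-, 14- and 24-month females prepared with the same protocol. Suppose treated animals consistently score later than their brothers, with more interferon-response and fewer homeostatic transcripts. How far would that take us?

The first thing I notice is that you're placing males on a trajectory built from females, and microglial ageing does differ by sex. That could shift where your males land. But the treated mice and their brothers share that offset, so it wouldn't by itself put one group consistently later. The rise in interferon-response transcripts and fall in homeostatic ones also come from comparing males directly, without the reference. So the mismatch doesn't threaten your comparison, though I wouldn't convert pseudotime into months of ageing.

With each animal as the replicate, consistent separation of five against five is persuasive. You're also sampling five weeks after the last dose, well beyond the main burst of repopulation.

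I think you could claim that repeated depletion and repopulation shifts microglia toward an aged-like expression profile relative to age-matched brothers. Whether the cells function like old microglia, or whether division itself drives the shift, would be follow-up work. The design answers the question you asked, so I'd order the diet.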